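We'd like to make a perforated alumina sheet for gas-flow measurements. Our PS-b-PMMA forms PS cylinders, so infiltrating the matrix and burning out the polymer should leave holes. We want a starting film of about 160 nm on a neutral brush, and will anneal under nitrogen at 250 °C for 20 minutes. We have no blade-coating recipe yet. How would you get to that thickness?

The choice hidden in your question is whether to lay the material down all at once or in instalments. Instalments leave a buried boundary, and heating need not erase its influence. If a pattern develops on either side before the two sides intermingle, the pattern itself slows mixing and can become trapped.

For you, that pattern determines where the holes go. With PS cylinders under your conditions, one coat gives vertical order and two give horizontal order. That direction is a fact about this composition, as layering helps PMMA cylinders stand up. Topping up a thin film would leave your channels running along the sheet, and you might blame poor flow on the infiltration.

Use one pass, because two coats of the same polymer are not equivalent to one thick coat. The likely reason is that the layers microphase-separate before their boundary heals, and your 20 minutes won't undo the result.

Start trials within 1–3 wt% in toluene and 15–35 mm/s, with the gap near 50 µm, and adjust concentration and speed until one pass gives 160 nm. If a film comes out thin, start again on a fresh substrate. Before measuring flow, fracture a finished sheet and check that the channels connect both faces, which a top view cannot tell you.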